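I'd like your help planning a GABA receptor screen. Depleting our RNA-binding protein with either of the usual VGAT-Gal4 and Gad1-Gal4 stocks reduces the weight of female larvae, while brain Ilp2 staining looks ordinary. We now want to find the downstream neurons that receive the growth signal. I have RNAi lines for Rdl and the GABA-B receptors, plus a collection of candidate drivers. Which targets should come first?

Screening now could mean chasing a GABA signal that does not exist. Your drivers mark different larval populations, neither wholly GABA-positive, and VGAT-Gal4 alone includes the insulin-producing cells, which may alter growth despite ordinary Ilp2 staining.

First deplete your protein with Ilp2-Gal4. Next, add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown, verify that the protein returns in those cells, and weigh females against matched controls. Rescue is not assured, but would implicate them. Start the receptor screen once an intersection, checked by GABA staining, places the requirement in GABA-positive neurons.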